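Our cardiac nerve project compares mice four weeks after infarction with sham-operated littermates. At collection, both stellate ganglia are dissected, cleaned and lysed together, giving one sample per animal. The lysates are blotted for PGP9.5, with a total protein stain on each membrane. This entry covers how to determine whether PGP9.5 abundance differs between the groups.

A hasty reading could mistake uneven loading for a group difference, or miss a real difference because the bands are saturated.

1. Confirm the tissue source, since it determines the interpretation. In mouse ventricle, cardiomyocytes appear to supply most PGP9.5 (UCHL1) even in health, as well as its rise after infarction, so ventricular blots cannot measure innervation. Stellate ganglia lie outside the heart and contain no cardiomyocytes. The ordinary blot therefore suits this question.
2. Run a dilution series of pooled lysate and choose a load within the linear range, because ganglia are rich in this protein.
3. Put both groups on every gel, so that transfer differences cannot pass for effects of surgery.
4. Subtract background and divide each band by its lane's total protein, because yields from small dissections vary.
5. Divide by the sham mean on that membrane and compare groups using one value per mouse, since the animal is the independent unit.
6. Report relative ganglionic PGP9.5 abundance with a confidence interval, so that readers can judge its precision.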